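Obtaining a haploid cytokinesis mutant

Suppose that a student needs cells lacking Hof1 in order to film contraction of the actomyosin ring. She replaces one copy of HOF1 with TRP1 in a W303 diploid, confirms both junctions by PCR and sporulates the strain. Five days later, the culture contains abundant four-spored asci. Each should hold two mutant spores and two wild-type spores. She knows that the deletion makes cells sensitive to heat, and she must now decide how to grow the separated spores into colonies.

She should dissect directly onto nonselective synthetic complete glucose agar and incubate at 25°C. Cooling alone is insufficient, because W303 hof1Δ spores die on the customary rich medium, YPD, at this temperature, although most grow on synthetic medium. Successful recovery gives roughly as many small Trp+ colonies as larger Trp− ones. Since rich medium also damages established mutants, she should use synthetic medium for all later patching, crossing and stock cultures. Other mutants need their own comparison of media, but the richest cannot be assumed to be the gentlest.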